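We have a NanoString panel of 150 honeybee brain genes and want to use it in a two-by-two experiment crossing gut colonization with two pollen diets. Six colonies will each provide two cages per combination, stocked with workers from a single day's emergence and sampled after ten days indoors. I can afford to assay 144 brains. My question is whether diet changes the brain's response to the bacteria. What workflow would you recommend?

Put a classification stage ahead of the panel. Workers of one age separate into nurse-like and forager-like states by their eighth day, without ever seeing daylight. Roughly tenfold more brain genes can vary with state than with colonization, and changing instruments does not remove that biology. A chance excess of forager-like bees in one combination could look just like your interaction.

At harvest, randomly take well over three bees per cage. Gather reference nurses with pollen in their guts and incoming pollen foragers from the donor colonies. Note body and gut masses. Have a blinded dissector score hypopharyngeal glands from 1 (degenerated) to 5 (fully developed). Bank brains and gutted abdomens at −80°C, leaving the abdomens unwashed and uncrushed.

Next, read the cuticular hydrocarbons. Immerse each abdomen in hexane for ten minutes, evaporate to about 100 µL, and distribute all four combinations evenly across gas chromatography–mass spectrometry runs. Drop unsuccessful extractions, non-hydrocarbon peaks, compounds that stay below 0.1%, and compounds missing from most samples in every combination. Compute relative abundance as peak area divided by summed hydrocarbon area.

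Group the profiles with Euclidean distances and Ward's criterion, assigning states according to where the references land. Look for separation on a Bray–Curtis ordination and for lighter, smaller-glanded bees in the forager-like group. Accept intermediate groups if they emerge.

Now tally states per cage and combination. For all randomly harvested bees, fit a binomial mixed model of state on colonization, diet and their interaction, with random effects for cage within colony. If treatment moves state, pick brains randomly and show estimates both with and without adjustment. Otherwise, apply a predetermined rule, matching states across combinations or retaining just the commoner state when the other is scarce.

Finally, fit expression ~ colonization × diet + state + batch with the same random effects. Test overlap of treatment and state genes hypergeometrically, using the panel as background. The gain from adjustment is inferred rather than directly tested, so see how your estimates move when state is omitted.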